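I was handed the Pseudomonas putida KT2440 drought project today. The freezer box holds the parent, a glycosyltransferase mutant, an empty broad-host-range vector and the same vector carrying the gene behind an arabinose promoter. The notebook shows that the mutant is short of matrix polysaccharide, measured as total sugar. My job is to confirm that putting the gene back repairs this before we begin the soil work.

What would I conclude if I induced the mutant and saw no recovery? Very little, because surplus transferase can resemble missing transferase. I also can't call the uninduced flask a negative control, since a leaky multicopy plasmid might already fix the defect. That flask is my first real test, and consistent rescue there is enough.

I need to see harm directly, too, so the construct goes into the parent. If induction cuts its sugar yield or growth relative to empty vector, I'll disregard failed rescue at that concentration.

That makes four strains, with both plasmids in both backgrounds. I'll preculture without inducer, leave out glucose in case it represses the leak, and use zero, 0.02% and 0.2% arabinose. Growth curves will let me harvest at the same stage.

Using sugar per OD at each concentration, I'll calculate percent rescue as 100 × (mutant with gene − vector mutant)/(vector parent − vector mutant).

This concern rests on little evidence, and my vector may barely leak here, so induction could still prove necessary. My fallback is a single native-promoter copy.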